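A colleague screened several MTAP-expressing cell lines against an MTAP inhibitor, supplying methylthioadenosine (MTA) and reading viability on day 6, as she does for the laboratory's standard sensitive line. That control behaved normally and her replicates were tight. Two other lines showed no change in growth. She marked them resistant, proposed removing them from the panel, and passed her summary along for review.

The two lines should be marked unresolved. Her control cannot establish that six days suffices for other cells. Slow responders, possibly buffered by increased MTAP, can look unaffected then and have nanomolar IC50s by day 12.

She should repeat the titration for at least 12 days with 0, 10 and 20 µM MTA, refreshing everything every 48 hours and replating every four days. At each replating, she should compare counts with matching MTA-only controls, correcting for discarded cells, and continue if the IC50 is still falling. Only a line that remains flat throughout should be removed.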